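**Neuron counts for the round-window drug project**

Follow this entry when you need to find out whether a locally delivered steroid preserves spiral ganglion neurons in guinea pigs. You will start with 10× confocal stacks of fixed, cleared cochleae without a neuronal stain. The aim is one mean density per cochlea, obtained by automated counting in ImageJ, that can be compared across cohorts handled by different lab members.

The same stack gives very different counts in the two plug-ins named ITCN. The ImageJ-website version averages about 1.6 times a hand count, while the UC Santa Barbara version at threshold 0.1 averages close to one done by hand.

1. Open ITCN and look for a threshold field. If there is none, install the Santa Barbara version, because surplus counts could be mistaken for protection by the steroid.
2. Enter 0.1, since this is the value at which it approximates manual counting.
3. Count cells over 17 µm across and at least 8.5 pixels apart. Confirm your calibration first, as pixel values change with image scale.
4. Average over the whole cochlea, because individual regions can still read high or low.
5. Log the version and threshold with each result, since writing "ITCN" does not tell the next person what you did.
6. Trace both details for earlier cohorts before comparing them, so that a software difference is not read as a drug effect. Where the version without the field was used, retrieve the stacks and repeat steps 1 to 5.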